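A yeast rescue assay is meant to rank enzymes: delete the native genes, supply each candidate, and measure growth. But an old, heavily engineered host can have a separate growth defect, possibly from rearranged chromosomes. Weak and strong enzymes then hit one ceiling and look alike.

Or take Vgat-FlpO mice, built for targeting inhibitory neurons. After surgery they can have seizures with no neurons deliberately killed, possibly because of the insertion itself, so killing neurons gets too much blame. In both cases, a stock chosen for one property brings another into the measurement.

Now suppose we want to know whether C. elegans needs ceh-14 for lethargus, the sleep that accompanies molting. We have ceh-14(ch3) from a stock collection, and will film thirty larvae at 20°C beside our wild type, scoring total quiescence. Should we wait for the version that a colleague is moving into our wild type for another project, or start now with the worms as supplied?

Like the yeast and the mice, these worms have a history, and their label records only part of it. Whatever else they inherited can add a phenotype or conceal one, and we would credit either outcome to ceh-14. If sleep looked normal, we might dismiss a gene that matters.

There is a specific reason for suspicion. The stock-center ceh-17(np1) strain carries fln-2(ot611), and that allele or another background variant hides a quiescence deficit that emerges on outcrossing. A ceh-14(ch3) strain carries ot611 too, though we can't assume masking there.

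So wait for the crossed line. Genotype fln-2 in every strain, including the crossing males, and confirm that the new line has ch3 without ot611. Record it beside wild type and the original stock; a deficit seen only after crossing would point to a modifier. Also test whether sleep bouts lengthen after longer motion bouts, since in ceh-17 that relationship is impaired in either background.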